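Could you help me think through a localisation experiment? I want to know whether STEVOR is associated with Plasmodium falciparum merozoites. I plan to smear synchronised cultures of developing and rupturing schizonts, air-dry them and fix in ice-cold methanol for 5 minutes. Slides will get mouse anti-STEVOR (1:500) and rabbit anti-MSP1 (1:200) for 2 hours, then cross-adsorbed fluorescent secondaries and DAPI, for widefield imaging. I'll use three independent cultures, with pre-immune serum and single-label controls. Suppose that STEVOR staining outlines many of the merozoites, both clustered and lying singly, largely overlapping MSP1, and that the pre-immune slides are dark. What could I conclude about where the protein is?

Let's follow one merozoite. It buds inside the schizont, acquires its MSP1 coat and escapes as the vacuole and red cell membranes break. Soon afterwards we dry and fix it, so it has little chance to rearrange its proteins during the antibody incubation.

Could it be wearing debris? STEVOR also occurs in host cell membranes, and their remnants can lie among freshly released merozoites. To explain our picture, though, those remnants would have to wrap many individual merozoites, follow them out of the cluster and match their MSP1 outlines. We would expect debris to give patches, sheets or a border around the whole cluster. Repeated outlines on single merozoites make that explanation unlikely.

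Next, what can the antibody reach? Methanol has opened the merozoite, and widefield resolution of roughly 250 nm cannot separate its coat from the membranes just beneath. That limits how finely we can place the signal, but it leaves the association intact.

With dark pre-immune slides and clean single-label controls, we can conclude that STEVOR, as recognised by this serum, is associated with merozoites and lies at or near their periphery, largely colocalising with MSP1. A further claim that it is exposed on the outside would need staining of intact, unpermeabilised merozoites.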